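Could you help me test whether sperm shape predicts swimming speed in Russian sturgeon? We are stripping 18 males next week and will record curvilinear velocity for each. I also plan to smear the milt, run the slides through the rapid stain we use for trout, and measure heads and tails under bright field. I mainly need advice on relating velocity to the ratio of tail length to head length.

Calculate the ratio within each cell, average about 30 cells per male, and regress velocity on those averages, one point per fish. That requires an undistorted head and a complete tail on the same cell, so settle the staining first.

If your trout stain is Diff-Quik, replace it with Spermac. Diff-Quik swells Russian sturgeon heads despite fixation, and dips brief enough to spare them leave tails barely visible. Plain eosin also causes swelling. Enlarged heads and missed tail tips both lower your ratio, even when every slide is treated alike.

Give smears 5 minutes in Spermac fixative and air-dry for 15 minutes at 37 °C. Apply A, B and C for 1 minute each, washing in tap water after each. Air-dry and photograph at 1000×. Include the acrosome in the head and the midpiece in the tail, and list cells with acrosomal filaments separately.

Support for this protocol is limited, so inspect a few slides before continuing. Expect slender heads about 8 µm long and tails a little over 50 µm. Rounded heads suggest swelling, and much shorter tails suggest unstained tips.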